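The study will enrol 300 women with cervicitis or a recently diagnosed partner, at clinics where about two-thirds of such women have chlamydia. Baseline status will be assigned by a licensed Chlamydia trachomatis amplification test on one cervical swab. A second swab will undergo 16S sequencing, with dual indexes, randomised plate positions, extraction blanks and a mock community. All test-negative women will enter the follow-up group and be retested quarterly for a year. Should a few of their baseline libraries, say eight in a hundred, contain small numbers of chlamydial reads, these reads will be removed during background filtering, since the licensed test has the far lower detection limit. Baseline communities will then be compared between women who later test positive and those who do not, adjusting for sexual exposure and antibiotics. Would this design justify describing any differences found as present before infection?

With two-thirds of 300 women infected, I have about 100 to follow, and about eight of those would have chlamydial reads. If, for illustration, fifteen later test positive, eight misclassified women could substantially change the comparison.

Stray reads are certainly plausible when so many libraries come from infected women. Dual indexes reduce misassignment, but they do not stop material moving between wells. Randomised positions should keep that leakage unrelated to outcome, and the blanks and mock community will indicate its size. Before blaming leakage, though, I should ask how many infected women the diagnostic would leave among my negatives. If one swab catches, say, 95% of 200 infections, ten missed women join 100 uninfected ones. That is about 9%, enough to account for every library with reads. The lower detection limit does not prevent this, since it applies only to what reaches the tube, and the second swab may collect infected cells that the first missed.

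This does not prove that any one woman is infected, but most of the eight could be. Left untreated, they may test positive at three months and be counted as new cases, making a consequence of chlamydia look like a predisposition to it. Filtering would erase the warning while leaving their communities in the comparison, and adjusting for exposure and antibiotics would not help.

I would therefore not describe differences from this design as present before infection. I would keep the reads and run replicate C. trachomatis qPCR on separately extracted baseline specimens from these women, alongside blanks and women negative by both methods. Confirmed cases would be reclassified as infected at baseline and leave the follow-up comparison.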